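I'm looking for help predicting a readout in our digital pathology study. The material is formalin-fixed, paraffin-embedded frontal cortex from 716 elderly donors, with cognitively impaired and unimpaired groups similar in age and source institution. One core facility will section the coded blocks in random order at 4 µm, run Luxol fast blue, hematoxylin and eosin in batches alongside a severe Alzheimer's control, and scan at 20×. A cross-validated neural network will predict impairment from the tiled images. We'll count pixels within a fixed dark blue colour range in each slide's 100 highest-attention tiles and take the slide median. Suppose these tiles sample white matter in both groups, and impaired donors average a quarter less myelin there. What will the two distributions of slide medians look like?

Luxol fast blue stains myelin, so white matter with less myelin will have fewer dark blue pixels. Staining strength also varies between slides, but to create a group difference it would have to track impairment. With coded blocks processed in random order at one facility, and groups similar in age and source, it should simply widen both distributions. Across 716 donors, that noise largely averages out of the comparison.

Expect two broad, overlapping distributions, with the impaired group's clearly shifted towards lower counts. The shift reflects their myelin loss, though it need not be exactly a quarter, because thresholded pixel counts aren't strictly proportional to myelin content.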